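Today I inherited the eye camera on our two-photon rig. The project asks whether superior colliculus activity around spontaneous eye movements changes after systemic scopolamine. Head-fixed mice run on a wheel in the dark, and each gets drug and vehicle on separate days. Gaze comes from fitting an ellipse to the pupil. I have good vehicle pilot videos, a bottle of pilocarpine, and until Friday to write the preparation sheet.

Those vehicle videos cannot tell me about drug days. Pilocarpine needs the muscarinic receptors that scopolamine will block, so the pupil may remain too large to fit. I need to reduce the dilator's adrenergic drive too. I'll add brimonidine 0.2%/timolol 0.5% drops to the pilocarpine, since brimonidine curbs noradrenaline release. Vehicle days and baselines must get both, or I'll be changing two things at once. Support for this is only anecdotal, so I'll first check pupil size and tracking under scopolamine in darkness, watching for sedation.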